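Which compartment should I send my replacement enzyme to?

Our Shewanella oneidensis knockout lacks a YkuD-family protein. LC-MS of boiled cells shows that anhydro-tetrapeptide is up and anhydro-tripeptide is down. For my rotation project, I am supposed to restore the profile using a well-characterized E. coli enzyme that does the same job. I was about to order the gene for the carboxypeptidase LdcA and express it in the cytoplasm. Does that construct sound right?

Best answer: It may replace the wrong activity. Those fragments reflect the wall's composition, so losing a periplasmic L,D-transpeptidase can mimic losing cytoplasmic trimming. Before ordering, measure UDP-MurNAc-tetrapeptide, profile digested sacculi, and compare parent and knockout with the importer gene ampG deleted from both. Choose LdcA if the precursor accumulates and blocking import erases the anhydro-tetrapeptide difference. Choose an exported transpeptidase if the precursor stays undetectable, the wall loses 3-3 links and tripeptides, and the difference persists. These patterns are little tested across species, so look for agreement among all three.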